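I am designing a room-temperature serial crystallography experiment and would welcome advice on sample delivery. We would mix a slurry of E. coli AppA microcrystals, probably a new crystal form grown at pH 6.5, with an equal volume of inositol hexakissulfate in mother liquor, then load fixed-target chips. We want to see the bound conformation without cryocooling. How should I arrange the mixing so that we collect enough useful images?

Build in a solution exchange, because extra images cannot reveal a ligand that has not bound. In conventional AppA crystals, plain soaking gives no density, while a redesigned pH 3.0 soak gives the complex. That likely reflects potency, which is about a hundred times greater in pH 3.0 glycine than in pH 5.5 acetate. A different lattice needs checking before you depend on this.

Let a small aliquot settle, remove the mother liquor and resuspend it in fresh soak. Simply mixing equal volumes would retain growth buffer and salt while halving the ligand concentration. Start from the conventional formulation of 0.6 M glycine pH 3.0, 9 mM inhibitor, 20% PEG 3350 and 20% glycerol, for 10–25 minutes at 16 °C.

Test diffraction on one chip, counting loading time as acid exposure. If resolution drops, try less time or a staged exchange. Then check a pilot omit map for the full inhibitor. Run the main collection at the most inhibitory pH the microcrystals withstand, and load the chips in that same ligand-rich solution.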